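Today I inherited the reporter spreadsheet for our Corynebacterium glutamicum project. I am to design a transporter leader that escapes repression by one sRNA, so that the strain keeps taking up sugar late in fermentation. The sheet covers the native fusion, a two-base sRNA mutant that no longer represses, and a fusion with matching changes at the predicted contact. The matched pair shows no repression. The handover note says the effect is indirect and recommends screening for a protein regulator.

My design depends on whether "indirect" is right, and this sheet cannot tell me. If the mutated sRNA segment binds the message twice, repairing one contact leaves the other broken. I could abandon a perfectly editable leader, or edit one site and leave the strain partly repressed.

I will first search the full leader and early codons for complements to about a dozen sRNA bases around the mutation. I need a second pass with the favored site masked, plus a manual look for short or wobble-containing matches.

Given a second candidate, I will sketch both duplexes and assemble four reporters: native, first site compensated, second site compensated and both compensated. The edits must spare initiation signals and local structure. Each gets empty vector, native sRNA and mutant sRNA. Fold repression is that reporter's empty-vector activity divided by its activity with sRNA, since my edits may shift the baseline.

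If only the combined version escapes native sRNA and responds to the mutant, I will confirm by gel shift and edit both sites in the strain. With no extra site, or no joint rescue, I will weigh misfolding, a wrong prediction and indirect control.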